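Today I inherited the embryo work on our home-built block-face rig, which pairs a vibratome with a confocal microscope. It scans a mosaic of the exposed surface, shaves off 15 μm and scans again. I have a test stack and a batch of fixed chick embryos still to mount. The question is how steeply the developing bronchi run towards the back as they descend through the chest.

A quick centreline fit could give the bronchi a slope that belongs to the rig. Confocal optics don't change the fact that we cut between images and stitch each separately. Tiny offsets can add up along one axis while the stack looks seamless, and aligning on the airways would remove real slope too.

I'll mount the embryos among 90 μm fluorescent agarose beads, aiming for a few hundred per plane. Sections through a sphere share a centre, so any apparent movement exposes an offset.

After segmenting the beads, I'll fit their centres and uncertainties σ, reject bad fits, and match nearest neighbours across at least two physical sections. With one plane anchored, I'll solve for all offsets d together by minimising Σ[(x_bi − x_bj) − (d_i − d_j)]²/(σ_bi² + σ_bj²) for beads b in planes i and j. I'll repeat for y and subtract both before tracing.

Drift of a few hundred microns is known from just one instrument, so I'll plot ours against depth, compare it with the blade direction and check that withheld beads come out upright.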